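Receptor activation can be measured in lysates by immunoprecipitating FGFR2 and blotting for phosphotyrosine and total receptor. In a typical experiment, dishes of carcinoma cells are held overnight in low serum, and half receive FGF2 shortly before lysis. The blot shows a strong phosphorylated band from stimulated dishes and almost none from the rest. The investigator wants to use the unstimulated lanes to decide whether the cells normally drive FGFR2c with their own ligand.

Prepare the main lysates from cells kept in 10% serum, and run lysates from cells given 16 hours in 0.5% beside them. For each condition, measure phosphorylated over total receptor, include an FGFR inhibitor control, and blot unstimulated input for FGF2. Ligand production can depend on serum, so starvation may empty the basal lane while the stimulated lane stays strong. Loss of both FGF2 and basal phosphorylation suggests an interrupted loop. The evidence is limited, and FGF loops in some other cell types survive starvation, so check that your cells retain FGF2 before trusting an empty starved lane.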